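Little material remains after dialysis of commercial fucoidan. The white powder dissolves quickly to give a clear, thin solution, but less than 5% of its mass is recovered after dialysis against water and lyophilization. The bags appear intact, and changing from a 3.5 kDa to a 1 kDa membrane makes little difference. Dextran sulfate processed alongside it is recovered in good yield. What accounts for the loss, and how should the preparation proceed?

The powder most likely consists mainly of small molecules, either heavily depolymerized fucoidan or a product dominated by mannitol, sugars, salts or a carrier such as maltodextrin. It may contain no fucoidan at all. Good dextran sulfate recovery argues against a handling fault, and similar losses through both membranes suggest material below roughly 1 kDa. A white, rapidly dissolving powder giving a thin solution fits this, although appearance alone proves little.

Stop dialyzing this lot in bulk and request its certificate of analysis, including fucose, sulfate and any carrier. A plausible molecular weight does not establish identity, so test the powder as received.

- Look for the infrared sulfate band at 1210 to 1260 cm⁻¹ and measure sulfur by combustion. Bands at 1000 to 1100 cm⁻¹ prove little, since mannitol also absorbs there.
- Sugar analysis after hydrolysis separates fucoidan fragments, which are rich in fucose, from fillers, which typically give glucose or mannitol.

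To confirm passage through the membrane, dialyze 100 mg against a small bath, then dry and weigh the bath contents. High conductivity on redissolving indicates salts. Phenol-sulfuric acid detects sugars but misses mannitol.

If fucose or sulfate is lacking, or the work requires polymeric fucoidan, replace the lot with one of documented species, molecular weight and lot-specific composition, and test 50 mg before scaling up. Dialysis cannot recover a polymer that is absent. At best it would take over 20 g per gram recovered, and the retained fraction would still need identifying.

If it proves to be genuine oligosaccharide and that suits the application, use it as supplied or desalt it on Sephadex G-10, accepting that the smallest fragments may elute with the salt.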